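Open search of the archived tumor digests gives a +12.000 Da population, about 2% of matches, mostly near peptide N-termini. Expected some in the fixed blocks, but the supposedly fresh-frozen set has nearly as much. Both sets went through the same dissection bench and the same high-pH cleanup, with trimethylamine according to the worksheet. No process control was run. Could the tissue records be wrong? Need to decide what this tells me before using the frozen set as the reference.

The records could be wrong, but this is weak evidence for it. My best bet is formaldehyde from the trimethylamine in the shared cleanup. A shift of +12.000 Da fits a formaldehyde adduct, but most peptide N-termini only exist after digestion, so modification there points to exposure during or after that step.

Trimethylamine, even newly bought or distilled, can carry formaldehyde, which condenses with N-terminal amines to give a Schiff base. How much forms with dilute amine is uncertain, and other solvents can be contaminated too. Check the actual bottle, since the worksheet may mean triethylamine, whose corresponding aldehyde is acetaldehyde and would give +26.016 Da. The next suspect is formalin from the dissection bench, as vapor or carryover into the digest. Misrecorded fixation comes last.

Start with the existing data. Localize the shift and separate protein N-termini from those made by trypsin. An N-terminal adduct shifts the b ions and leaves the y ions unchanged. Then compare the sets, sample by sample, for lysine methylation (+14.016), formylation (+27.995), methylol adducts (+30.011), missed cleavages and the ratio of lysine-ending to arginine-ending peptides. Fixed tissue generally shows more lysine modification and fewer lysine-ending peptides. If the frozen set lacks that pattern, the records are probably right. If particular samples share it, check their pathology records and any remaining tissue.

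To find the source, split a never-fixed standard digest into an untreated aliquot and three for cleanup, using the original solvents if they survive. Use trimethylamine for one, ammonium hydroxide for another, and pretreated trimethylamine for the third. To pretreat, add n-propylamine at 7 to 9 mol% of the trimethylamine and leave it for 20 minutes at room temperature to trap the aldehyde. A rise only with untreated trimethylamine implicates the amine. If all three rise, repeat with fresh solvents. If none rises, take known frozen tissue through the bench and the whole workflow. Any tumor digest saved before cleanup would be an even more direct test.

If the fixation markers separate the sets, I'd use the frozen set as the abundance reference, searching both with variable N-terminal +12.000 and checking that conclusions hold without the affected peptides. I wouldn't use it as an adduct-free baseline for fixation damage. That needs frozen tissue reprocessed with fresh solvents and ammonium hydroxide or pretreated trimethylamine, away from formalin, alongside a process control.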